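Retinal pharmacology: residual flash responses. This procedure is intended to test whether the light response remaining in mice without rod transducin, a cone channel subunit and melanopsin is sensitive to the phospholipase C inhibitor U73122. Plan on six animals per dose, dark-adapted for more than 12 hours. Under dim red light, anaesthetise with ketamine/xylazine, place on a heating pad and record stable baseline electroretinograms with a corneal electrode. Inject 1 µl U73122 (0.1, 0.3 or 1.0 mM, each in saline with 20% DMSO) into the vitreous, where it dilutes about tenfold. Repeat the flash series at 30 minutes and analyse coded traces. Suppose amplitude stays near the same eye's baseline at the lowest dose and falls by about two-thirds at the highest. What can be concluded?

Following the microlitre into the eye, I get nominal concentrations of about 10, 30 and 100 µM drug, each with about 2% DMSO. My first thought is that the solvent, or the injection itself, could depress the electroretinogram. To explain the result, it would have to remove two-thirds of the response. Yet the lowest dose delivers the same solvent and volume, with the same 30 minutes of anaesthesia, and the response stays near baseline. That effectively dismisses solvent, pressure and drift as the cause.

Next I ask how much drug reaches the retina. U73122 is poorly soluble and lipophilic, so some may precipitate or stay in membranes, and its maleimide group is consumed by thiols. The free concentration is probably below nominal, which could explain why 10 µM does little. Those losses limit any estimate of potency, but they would not create a decline at the highest dose.

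Then I ask what the drug does on arrival. The same maleimide can modify other proteins, and U73122 disturbs calcium handling and ion channels at micromolar concentrations. At up to 100 µM, that is a realistic contribution. The corneal signal also depends on both photoreceptors and downstream cells, so a smaller wave does not locate the target. These points restrict the mechanism I could claim, while leaving the stated question of drug sensitivity answerable.

I would conclude that the residual response is suppressed by U73122 in a dose-dependent way, by about two-thirds at a nominal 100 µM, and that DMSO is not responsible. This is consistent with phospholipase C involvement, but does not establish that the enzyme mediates the phototransduction. To pursue that further claim, I would test the analogue U73343, remembering that it also lacks the thiol reactivity, and check whether the same dose spares ordinary wild-type responses.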